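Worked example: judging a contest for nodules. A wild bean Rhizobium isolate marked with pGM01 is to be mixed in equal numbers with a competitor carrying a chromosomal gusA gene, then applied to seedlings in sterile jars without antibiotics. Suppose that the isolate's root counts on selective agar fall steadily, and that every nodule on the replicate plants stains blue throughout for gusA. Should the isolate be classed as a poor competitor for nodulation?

A hasty verdict from the plates alone could mistake a vanishing marker for a vanishing strain. Some wild rhizobia lose pGM01 without selection, and unstained or partly stained nodules would warn that such cells might be succeeding unseen.

Here, however, every nodule is fully stained by the competitor's chromosomal marker. That establishes occupancy whatever has become of the plasmid, and leaves no unexplained nodules to credit to the isolate. A retention test could alter the estimate of its root population, but not this outcome. Class it as a poor competitor for nodulation against this strain.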